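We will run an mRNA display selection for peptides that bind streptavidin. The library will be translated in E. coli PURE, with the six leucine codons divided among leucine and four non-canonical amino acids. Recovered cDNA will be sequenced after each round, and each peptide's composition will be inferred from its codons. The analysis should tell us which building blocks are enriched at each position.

Sequencing cannot reveal which tRNA read a codon, so decoding will be secured before selection. All five leucine isoacceptors will be precharged, unmodified transcripts, initially at 15 µM each, on hyperaccurate mS12 ribosomes. In PURE peptide translation, swapping only the broad wobble readers leaves more codon sharing, even on those ribosomes. Here that would credit binding to the wrong residues. Because display is a different format, we will verify assignments by mass spectrometry of single-codon reporters under display conditions. Any losing tRNA will be raised toward 30 µM, and enrichment will be scored using the verified assignments.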